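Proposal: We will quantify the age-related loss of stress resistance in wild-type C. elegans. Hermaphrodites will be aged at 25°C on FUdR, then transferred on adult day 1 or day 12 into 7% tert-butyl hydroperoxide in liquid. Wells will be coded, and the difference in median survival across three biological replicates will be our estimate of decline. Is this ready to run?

Review: The estimate subtracts a late value from an initial one, with nothing sampled between. Such a difference measures decline only if the quantity starts at its highest. Otherwise, early gains cancel later losses, and replication merely makes the misleading figure more precise. Here, any resistance acquired after day 1 would be deducted from the deterioration you want to measure. You could find none, or conclude that worms keep getting hardier.

Under your conditions, resistance can rise until about day 10 in peroxide, and until about day 6 at 42°C. The peroxide rise persists with impaired feeding and depends on SKN-1 and autophagy, so it may reflect real defenses. Timing varies with the stressor: acute juglone resistance can peak near day 3, with day 1 below day 12. Findings are mixed across labs, so these ages need checking locally, but day 1 cannot safely be your only young group.

Please pilot days 1, 3, 5, 8 and 12, adding day 10 and, if enough worms remain, a later age to bracket the possible peroxide peak. Stagger the cohorts for simultaneous exposure, with at least twenty worms per age in each replicate. Run a heat series alongside, and calculate each assay's decline from its own maximum.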